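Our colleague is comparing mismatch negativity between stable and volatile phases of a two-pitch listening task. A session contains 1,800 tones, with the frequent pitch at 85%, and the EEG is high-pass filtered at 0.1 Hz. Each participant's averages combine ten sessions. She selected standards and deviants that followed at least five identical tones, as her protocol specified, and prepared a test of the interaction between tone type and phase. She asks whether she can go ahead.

She can. Requiring five identical predecessors causes trouble when it leaves only 50–60 trials in each cell of a lightly filtered recording. The overall mismatch then looks clear, while its smaller, noisier change between phases can go undetected. In that situation, lowering the requirement to two tones is worthwhile because it nearly doubles the trials.

Her averages, however, draw on ten sessions, so she should have roughly 500–600 trials per cell before artefact rejection. With n trials in each of four cells and single-trial noise σ, a participant's interaction has standard error 2σ/√n. Ten times the trials brings this down to about a third of its single-session value, a much larger gain than relabelling one session could provide. The shortage that would justify changing her protocol is absent, and long runs give her the strong predictions she wanted.

She should keep the five-tone rule, confirm the counts after cleaning, and calculate deviant minus standard within each phase. She can then test the difference across participants as planned and report its size and confidence interval.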